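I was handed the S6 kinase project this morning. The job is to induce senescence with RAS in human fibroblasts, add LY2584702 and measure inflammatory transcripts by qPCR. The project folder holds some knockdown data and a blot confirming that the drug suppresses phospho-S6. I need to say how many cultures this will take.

My first impulse is to borrow the knockdown effect, but that would leave me underpowered. Losing either kinase lowers cytokines while hardly touching phospho-S6, and this drug suppresses phospho-S6 while barely lowering IL1A and IL1B. My blot only tells me that the compound is active.

Without cytokine numbers for the drug, I'll assume a 20% reduction and accept that I may detect nothing. That is a judgment, and the evidence covers just one compound in one model, so I need a pilot.

In cycles, my target is δ = −log2(0.8) = 0.32. I'll split independent inductions between vehicle and drug and take the standard deviation s of the paired ΔCt differences. Then I need about 9.5(s/δ)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. If s were 0.4, that would mean 18.

I'll add double knockdown and Torin1 as positive controls, and check that the drug preserves phospho-4EBP1 and arrest. If those behave, I can believe a weak response without calling S6K dispensable.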